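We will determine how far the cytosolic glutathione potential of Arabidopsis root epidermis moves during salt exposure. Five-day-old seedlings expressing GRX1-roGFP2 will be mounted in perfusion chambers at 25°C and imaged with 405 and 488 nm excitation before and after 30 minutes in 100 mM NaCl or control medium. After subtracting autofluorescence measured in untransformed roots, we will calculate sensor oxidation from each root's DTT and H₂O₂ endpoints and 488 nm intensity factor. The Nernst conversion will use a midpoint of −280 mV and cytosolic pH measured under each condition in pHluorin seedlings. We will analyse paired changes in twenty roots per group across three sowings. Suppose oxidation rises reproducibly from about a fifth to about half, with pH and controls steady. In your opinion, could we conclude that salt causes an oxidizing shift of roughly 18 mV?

Starting with the arithmetic, a fifth oxidized gives an oxidized-to-reduced ratio of one to four, and a half gives one to one. For a two-electron couple at 25°C, that fourfold change is about 12.8 mV multiplied by the natural logarithm of four, or 17.8 mV. Both values lie in the responsive part of the sensor's range. An error in the midpoint would move both potentials equally and cancel from the difference.

I then ask whether the fluorescence ratio could rise with the glutathione potential unchanged. Salt can shrink cells and shift focus, but ratio imaging largely cancels changes in sensor concentration and path length. Autofluorescence at 405 nm could imitate oxidation, yet it is measured in untransformed roots and subtracted, and those controls are steady. Each root's endpoints and the 488 nm factor account for its dynamic range and the nonlinear relation between ratio and oxidation. Oxidation caused by mounting, perfusion or illumination should also appear in control medium, where nothing moved.

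A change in pH would matter even though the roGFP2 ratio is fairly insensitive to it, because the midpoint shifts by roughly 60 mV per unit. Here pH was measured under each condition and held steady, so that explanation fails. I also considered direct oxidation of the sensor by peroxide, but that reaction is slow, whereas the fused glutaredoxin rapidly equilibrates the sensor with glutathione. Thirty minutes should be ample for that.

The potential depends on both total glutathione and its oxidized fraction, so the result does not say which changed. Nor does it separate the ionic and osmotic effects of NaCl. Neither distinction is needed for the claim you propose.

Yes, I would conclude that this salt treatment causes an oxidizing shift of roughly 18 mV in the epidermal cytosolic glutathione potential at thirty minutes, and I would go ahead as planned. I am confident that the risk of an artefact is low, with the size probably good to a few millivolts.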